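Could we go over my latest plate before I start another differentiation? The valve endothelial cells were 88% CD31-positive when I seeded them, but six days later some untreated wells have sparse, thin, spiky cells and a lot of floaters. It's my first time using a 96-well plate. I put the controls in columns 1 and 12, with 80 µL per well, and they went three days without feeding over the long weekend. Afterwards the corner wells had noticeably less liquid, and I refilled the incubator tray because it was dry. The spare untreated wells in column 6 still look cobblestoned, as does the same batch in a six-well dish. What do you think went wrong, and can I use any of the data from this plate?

This looks like evaporation from the edge wells. With only 80 µL, a dry tray and three days without feeding, the medium probably became concentrated enough to shrink and kill the cells. The healthy cobblestones in column 6 and the six-well dish suggest your differentiation was fine, so you may be able to replate from that dish instead of starting again.

Next time, use only the inner 60 wells, with 150 to 200 µL each, and fill the outer ring with 200 µL of sterile PBS. Scatter controls among the treatments, feed every two days, and top up the tray before weekends. Cells are easily stripped or dried out in these wells, so change a few columns at a time, pipetting gently against the wall.

To confirm the cause, map the damage across the plate. Evaporation should be worst in the corners and also affect rows A and H, whereas pipetting damage usually leaves a bare patch where the tip or stream landed. If spiky cells appear in well-filled inner wells next time, check your coating and seeding density, since sparse endothelial cells tend to drift towards a mesenchymal shape. Around 10,000 to 15,000 cells per well is a reasonable start.

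Some of the data are usable as a pilot. Exclude the whole outer ring, including wells that look fine, and don't normalise to columns 1 and 12, because stressed controls could hide or exaggerate a treatment effect. If the column 6 wells were seeded and handled the same way, use B6 to G6 as controls for the other inner wells, noting if they lacked vehicle. Check the next ring in for volume loss too, and repeat anything interesting before relying on it.

If you still have the plate, stain for CD31 or VE-cadherin with SMA and DAPI. Nuclear counts will show how far in the damage reached, and continuous junctions in column 6 would support using the batch again.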